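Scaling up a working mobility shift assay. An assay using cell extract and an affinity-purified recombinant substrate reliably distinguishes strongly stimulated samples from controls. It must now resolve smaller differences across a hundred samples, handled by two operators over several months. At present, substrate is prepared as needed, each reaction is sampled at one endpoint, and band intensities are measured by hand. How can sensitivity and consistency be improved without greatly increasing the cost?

I would start with one large batch of substrate and a short time course, since preparation differences and endpoint saturation are probably your biggest limitations.

1. Pool enough substrate for the study plus 30% extra, and test it with and without phosphatase, since even protein from E. coli can arrive phosphorylated, compressing fold differences. If it is already shifted, dephosphorylate it (unless your kinase needs a priming phosphate), repurify to remove the phosphatase, and recheck. Store single-use aliquots at −80 °C. Also pool, test and aliquot a stimulated reference extract.
2. Find the linear range using extract dilutions and samples at 0, 5, 10, 20 and 40 minutes. Then use three early points per sample, ideally below 30% conversion. If gel capacity is tight, use one validated early point in duplicate.
3. Standardise extract protein, lysis, inhibitors and temperature. Use master mixes and staggered starts and stops.
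4. Quantify unsaturated images with a fixed Fiji macro. Calculate shifted signal divided by total signal in each lane, which largely cancels loading errors. Subtract the time-zero fraction to count only new phosphorylation.
5. Include unstimulated and reference extracts in every run, normalise to the reference, and plot it over time to catch drift.
6. Randomise treatment groups across gels, days and operators.

Before committing samples, have both operators assay mixtures containing 0, 10, 25, 50 and 100% stimulated extract on three days. This shows what difference you can resolve and how much replication you need.

If faint bands remain limiting, fluorescently label the substrate and check that it behaves normally. For overlapping phosphorylated bands, try Phos-tag gels.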